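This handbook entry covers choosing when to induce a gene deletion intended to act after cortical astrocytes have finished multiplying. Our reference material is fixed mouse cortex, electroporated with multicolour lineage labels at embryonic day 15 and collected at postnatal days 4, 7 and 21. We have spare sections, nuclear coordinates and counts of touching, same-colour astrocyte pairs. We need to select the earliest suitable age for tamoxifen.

Base the injection age on Ki67 or EdU labelling.

1. Stain spare sections for Ki67 and calculate the positive percentage of labelled astrocytes per mouse, because this tracks cycling.
2. Choose the earliest age with almost no cycling, since expansion has then largely ended.
3. Keep pair counts out of this decision. Expect roughly 20% of labelled astrocytes in pairs at all three ages, even with division nearly over by day 21. Later sisters separate less and apparently remain together, so waiting for pairs to disappear would needlessly delay deletion.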